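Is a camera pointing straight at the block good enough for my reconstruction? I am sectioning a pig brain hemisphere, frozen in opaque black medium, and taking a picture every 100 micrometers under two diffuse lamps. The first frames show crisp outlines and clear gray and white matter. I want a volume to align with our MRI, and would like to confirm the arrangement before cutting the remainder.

The opaque medium around your frozen specimen settles this, and you can keep the camera where it is. Tissue that is still covered by medium stays hidden until the knife reaches it, so each outline belongs to the current cut.

Straight-on photography becomes troublesome with paraffin, which is translucent and reveals tissue lying below the face. There, people use a polarized reflection near Brewster's angle, shifting the lamp a few degrees off exact alignment so that knife marks do not drown the anatomy. Your block has no translucent wax, and your contrast is already clear. An oblique view would just add foreshortening to correct.

Lock focus, exposure, white balance and lamp positions. Photograph a scale grid in the cutting plane, clear away frost and debris, and capture each face at the same stopping point. Correct any shifts between frames and stack them at 100 micrometer spacing. Look through the orthogonal views for missing or displaced frames, then register the MRI to the volume in 3D and inspect internal landmarks.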